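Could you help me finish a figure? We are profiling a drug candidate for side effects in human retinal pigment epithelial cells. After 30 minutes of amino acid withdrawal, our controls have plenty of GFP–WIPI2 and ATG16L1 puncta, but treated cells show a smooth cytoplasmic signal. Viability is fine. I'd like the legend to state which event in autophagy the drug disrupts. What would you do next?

Proteins dispersed over many tiny membranes look cytosolic, so your images could suggest too early a block. Fractionate identically treated cells without detergent, and blot lysate, supernatant and membrane pellet for both proteins. Divide each protein's pellet signal by calnexin, then by the same ratio for vehicle. Separately, measure lipidated LC3, a mammalian ATG8, with and without bafilomycin A1.

Pellet losses with stable totals support impaired recruitment or retention. Persistence or accumulation with reduced lipidation suggests a block after binding, at or before lipidation. If both survive, suspect assembly. Write the legend once you have both measurements.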